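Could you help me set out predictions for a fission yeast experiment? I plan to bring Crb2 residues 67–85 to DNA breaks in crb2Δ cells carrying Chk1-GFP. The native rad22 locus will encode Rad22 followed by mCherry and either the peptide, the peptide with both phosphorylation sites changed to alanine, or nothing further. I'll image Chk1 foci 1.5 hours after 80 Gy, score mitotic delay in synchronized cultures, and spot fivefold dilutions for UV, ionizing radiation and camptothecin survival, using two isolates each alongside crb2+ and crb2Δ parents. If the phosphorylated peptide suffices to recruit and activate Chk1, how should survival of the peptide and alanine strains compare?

It helps to follow the peptide from synthesis to colony. It starts on every Rad22 molecule, so a fusion that crippled recombination could sensitise the cells and conceal rescue. That would require a substantial defect, however, and Rad22 generally tolerates C-terminal fluorescent tags. The peptide and alanine strains carry almost identical additions, and comparing them and the mCherry-only strain with the crb2Δ parent will expose any cost. I would not expect this to change the ranking.

After damage, Rad22 carries the peptide to resected DNA, where Rad3–Rad26 also gathers and can phosphorylate it. Some fusion remains in the nucleoplasm, but that pool should be mostly unphosphorylated and unlikely to divert Chk1. Chk1 then docks, is activated and leaves to restrain Cdc2, buying time for repair. The alanine version reaches the same sites but cannot recruit Chk1.

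The remaining question is how much of that delay becomes survival. Lesions that attract little Rad22 will signal weakly, and the peptide does not replace Crb2's other contributions to repair. Those losses could limit rescue, but would have to outweigh restoration of the checkpoint to abolish it. That is unlikely, because premature mitosis is a major cause of death in crb2Δ cells, and all three treatments generate Rad22 substrates, directly or during replication.

I would predict clearly better survival for the peptide strain than for the alanine strain after UV, ionizing radiation and camptothecin, approaching crb2+ without necessarily matching it. The alanine and mCherry-only strains should resemble crb2Δ. Among the three fusions, only the intact peptide should give Chk1 foci that coincide with Rad22 and restore the mitotic delay.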